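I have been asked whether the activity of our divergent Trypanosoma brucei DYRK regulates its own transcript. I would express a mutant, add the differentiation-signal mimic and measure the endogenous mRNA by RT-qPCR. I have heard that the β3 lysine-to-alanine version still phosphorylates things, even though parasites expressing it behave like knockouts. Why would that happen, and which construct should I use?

The effect itself is clear. Immunoprecipitated from insect cells, this mutant has about half of normal activity on a generic substrate, yet it blunts growth arrest with the endogenous gene still present. The cause is unsettled. Perhaps the enzyme copes without the lysine, or perhaps surplus enzyme or an accompanying kinase supplies some signal. Nobody knows its activity inside parasites, and I cannot infer that from dominance, which several almost inactive mutants lack.

A change in mRNA with this construct therefore would not show that lost catalysis was responsible. I need a mutant chosen by assay.

I will prepare it fresh, together with catalytic-aspartate and activation-loop mutants, wild type and a mock purification. After equalising enzyme by blot, I will compare linear-range rates at our working ATP concentration. If every mutant reads high, the purification needs improving.

I must also check survival, because one inactive deletion mutant kills treated cells. The RT-qPCR will use a mutant that expresses well, reads close to mock while wild type reads strongly, and leaves treated parasites alive.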